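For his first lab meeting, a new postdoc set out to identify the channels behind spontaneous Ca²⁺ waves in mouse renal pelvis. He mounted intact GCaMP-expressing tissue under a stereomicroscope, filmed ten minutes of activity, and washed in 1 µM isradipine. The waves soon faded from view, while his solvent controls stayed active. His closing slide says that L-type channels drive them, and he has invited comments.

Traces like these go flat when a drug removes enough Ca²⁺ entry, through whichever channels it reaches. For isradipine, those may include T-type channels. Equimolar nicardipine can leave wave rate and travel intact, possibly by sparing Cav1.3, so another choice could have reversed his slide. He should titrate both compounds and the T-type antagonist TTA-A2 in parallel groups, rising tenfold from 1 nM to 10 µM and keeping his solvent controls. His claim gains support if both dihydropyridines suppress activity below 1 µM. Until then, the slide should say "isradipine-sensitive waves".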